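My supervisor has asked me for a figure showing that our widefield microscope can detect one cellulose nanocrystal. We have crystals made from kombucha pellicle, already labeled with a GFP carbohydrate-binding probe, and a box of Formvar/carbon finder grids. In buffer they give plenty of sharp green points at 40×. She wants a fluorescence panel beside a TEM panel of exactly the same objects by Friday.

I'll start with the order. Electrons damage the sample, so fluorescence goes first. GFP needs to stay moist to be bright, but TEM needs a dry grid. That puts evaporation between my panels, and it can sweep loose crystals into heaps. Could beads rescue the overlay? No, they would align the frames while each crystal went its own way.

So I need the crystals held before I take either picture. Gelatin at 1% should keep them apart and glowing, and TEM can still see them through it.

I'll dilute to 0.002 mg/mL and add 50 mg of suspension to 50 mg of 2% gelatin. That gets 15 minutes at 45 °C and cools to room temperature. I'll leave 5 µL on a grid for 2 minutes, blot, and immediately photograph points away from the bars, noting the letters. Once dry, it goes into the TEM with no rinse or stain. I also need a grid of gelatin alone.

I'll call a point single only if its surrounding constellation matches and TEM shows one rod. The method has had little testing, so I'll inspect the overlay for leftover movement. My caption can claim detection of single crystals, but not what fraction we detect.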